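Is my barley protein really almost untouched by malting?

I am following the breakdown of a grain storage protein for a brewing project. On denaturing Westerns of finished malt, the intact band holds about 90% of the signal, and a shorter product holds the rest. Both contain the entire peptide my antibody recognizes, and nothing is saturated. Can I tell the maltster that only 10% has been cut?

Not yet. Your antibody may see the short product much less efficiently than its parent, or more efficiently, despite the shared epitope. Evidence for this is thin, so test your protein. Partly digest some purified material, confirm the bands by mass spectrometry, and run equal loads for Coomassie and blotting, both within linear range. Divide each stain intensity by sequence-calculated mass to approximate relative moles. Blot signal divided by those moles gives each form's response. Confirm the responses in denatured malt extract, then divide your intensities by them before taking percentages.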